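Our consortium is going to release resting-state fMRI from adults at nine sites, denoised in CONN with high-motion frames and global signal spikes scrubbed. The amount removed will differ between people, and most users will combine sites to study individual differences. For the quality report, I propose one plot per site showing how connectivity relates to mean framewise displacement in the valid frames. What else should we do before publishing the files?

Add frame loss to the report. At some sites, data processed this way pass on mean displacement while connectivity still varies with how much each person lost, and your users would inherit that dependence.

Work on the denoised files you will distribute. Within each site, take the connections among 1,000 fixed grey matter voxels and correlate each, across people, with mean displacement, scrubbed frame count and proportion retained. Permute participants to get null distributions. The usual target is more than 95% overlap between observed and null for every measure.

Exclude corrupted images, failed normalisations and anyone whose retained proportion lies more than three interquartile ranges below the first quartile of the entire dataset. Together these exclusions clear most failing sites. Recompute all three scores. Where a site still fails, you can remove its lowest-retention participants singly, rechecking each time, but tell users that a pass obtained by stopping on the score is not independent evidence of quality.

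Nine passing sites can still fail on proportion retained once combined, so test the pool and publish both sets of scores with the exclusion list.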